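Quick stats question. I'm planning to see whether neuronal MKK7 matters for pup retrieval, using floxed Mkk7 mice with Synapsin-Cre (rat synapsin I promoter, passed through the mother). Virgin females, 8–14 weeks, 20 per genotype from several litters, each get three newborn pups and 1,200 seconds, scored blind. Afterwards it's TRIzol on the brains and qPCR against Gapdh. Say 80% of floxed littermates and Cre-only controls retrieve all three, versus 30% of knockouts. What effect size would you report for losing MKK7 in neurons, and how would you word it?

Synapsin-Cre deletes in differentiated neurons from embryonic development onward, broadly though not in every neuron. It can also recombine in the male germline, which could give offspring a body-wide null allele, but passing it through the mother is the standard way to avoid that. Your Cre-only controls cover effects of the transgene itself, and they match the floxed littermates, so you can attribute the difference to neuronal Mkk7 deletion.

I'd report the absolute difference, a drop of 50 percentage points, with the floxed littermates as the main comparison. For 6/20 versus 16/20, the 95% confidence interval is roughly 19 to 70 points by Newcombe's method. The risk ratio is 0.38, with an interval of roughly 0.19 to 0.76. These treat the females as independent, so include litter as a random effect in a supporting analysis.

For the wording, I'd use: "Neuronal deletion of Mkk7 reduced the proportion of virgin females retrieving all three pups within 1,200 seconds from 80% (16/20) in floxed littermates to 30% (6/20), a decrease of 50 percentage points (95% CI approximately 19 to 70; two-sided Fisher's exact test, p ≈ 0.004). Cre-only controls also retrieved at 80% (16/20)."

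Report the qPCR alongside as support for the deletion. Expect a partial fall in whole-brain transcript, since glia and unrecombined neurons still express Mkk7.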